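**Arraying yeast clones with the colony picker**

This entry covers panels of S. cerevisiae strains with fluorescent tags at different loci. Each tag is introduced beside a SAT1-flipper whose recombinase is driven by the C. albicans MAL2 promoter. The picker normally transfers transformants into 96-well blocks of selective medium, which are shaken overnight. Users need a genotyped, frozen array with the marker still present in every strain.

Set the picker's destination to selective agar trays. Yeast with this cassette propagates on nourseothricin agar but grows poorly in liquid containing the drug, so good clones can look like failed wells.

1. Pour YPD trays with 10 or 75 µg/mL nourseothricin. Include the untagged parent to show that your dose suppresses it.
2. Streak candidates and incubate at 28–30 °C for two to three days, so that the picker has isolated colonies.
3. Transfer these to fresh selective trays and spread into roughly 2 × 2 cm patches. One to two days should provide enough cells.
4. Scrape each patch into one well of 15% glycerol for −80 °C and one of water for DNA extraction. This removes the need for liquid outgrowth.
5. Run both junction PCRs and a flanking PCR, since junctions alone miss partial marker loss.
6. Revive the array on selective agar. Drug-free blocks risk mixed populations because MAL2 allows some FLP expression even in glucose.

The evidence is qualitative and comes from W303. For another background, test a verified clone in both formats.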